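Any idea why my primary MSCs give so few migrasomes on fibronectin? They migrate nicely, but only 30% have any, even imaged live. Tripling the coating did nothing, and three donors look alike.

Probably nothing is wrong with your cells. About 30% positive is normal for primary MSCs on fibronectin, and many striking images come from selected cell lines overexpressing TSPAN4. Your three donors, live imaging and coating test argue against a poor batch, fixation losses or insufficient fibronectin.

If you need more, try poly-L-lysine. Human MSCs also form migrasomes when their edges retract without migrating, so the best coating for movement need not give the most. Poly-L-lysine can give more per cell, probably by anchoring fibres more firmly. The gain is uncertain, especially outside bone marrow MSCs, so compare both coatings at 5 µg/cm² after 24 hours, imaging each cell's whole perimeter. Keep fibronectin if you need migration trails or a physiological matrix.

Migrasomes are also transient, so a snapshot underestimates how many cells can make them. I would film sparse cells every 10 minutes for about 12 hours, starting the morning after plating, and score the fraction that ever produce one. Use around 1 µg/ml fluorescent WGA and gentle illumination, and keep the dose constant because WGA can itself affect formation. Focus at the glass with a 60× oil objective, as small ones are easily missed.

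Look at the fibres too. If there are few, try 1,000 to 2,000 cells per cm² and compare 12, 24 and 48 hours, though counts tend to fall after the first day. Plenty of bare fibres would point to limited migrasome growth, where TSPAN4 overexpression is the best established boost, though it changes the system you are studying.

For comparing treatments, 30% is workable and leaves room to move in either direction. Report both the percentage positive and migrasomes per cell, including zeros. For isolation, scale up the number of dishes.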